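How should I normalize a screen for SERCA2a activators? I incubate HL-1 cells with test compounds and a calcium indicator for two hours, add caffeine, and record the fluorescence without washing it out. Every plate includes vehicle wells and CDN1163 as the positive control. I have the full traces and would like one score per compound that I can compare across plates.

Normalize to vehicle, and check the decay in every well. With ΔF = peak − baseline, the score is 100 × ΔF / mean same-plate vehicle ΔF. Half-decay is the time from the peak to baseline + ΔF/2.

CDN1163 shows that the plate responds, but it makes a poor 100% standard. High doses can stretch half-decay from seconds to nearly a minute, possibly by slowing Na⁺/Ca²⁺ exchange. That may inflate its peak and undersell cleaner activators. Rank only doses with near-vehicle decay. Twice the vehicle value is a sensible, though unvalidated, cutoff.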